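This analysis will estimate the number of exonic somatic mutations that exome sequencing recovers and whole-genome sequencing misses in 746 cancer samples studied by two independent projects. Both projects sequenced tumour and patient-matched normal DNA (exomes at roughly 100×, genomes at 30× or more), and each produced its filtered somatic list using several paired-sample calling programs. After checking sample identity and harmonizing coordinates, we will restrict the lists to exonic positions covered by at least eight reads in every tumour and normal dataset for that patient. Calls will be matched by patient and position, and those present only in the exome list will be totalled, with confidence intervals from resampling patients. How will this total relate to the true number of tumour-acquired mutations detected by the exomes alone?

I want to compare the likely number of real exome-only mutations with whatever else could enter that list. A mutation at 10% allele fraction gives about ten supporting reads at 100× but only three at 30×, where it will often go uncalled. Tumours commonly contain such mutations, so I would roughly expect tens of real exome-only calls per patient on average, or something of order ten thousand across the cohort.

Could inherited variants rival that? The exome project would have to miss the allele in its own normal sample. For a heterozygous site, the chance of seeing no alternate reads is one in 256 at eight reads, one in a million at twenty, and negligible at typical exome depth. If a patient has roughly 20,000 heterozygous exonic sites and 1% sit at eight to ten reads, that gives about half a candidate per patient before filtering. Capture bias could raise this, while population and normal-panel filters would lower it substantially. Leakage would need to reach several calls per patient to matter, which seems unlikely with matched normals and coverage required in all four datasets.

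I also consider technical false positives, since these concentrate among unshared calls. If 1–2% of exome calls were false and a fifth were exome-only, roughly 5–10% of the total would be spurious. That is a plausible modest inflation, but filtered calls from several somatic programs are unlikely to be dominated by it.

I therefore expect the total to be a reasonable, slightly high estimate of the true tumour-acquired mutations recovered only by the exomes, with inherited variants contributing little. Most should be real mutations at low allele fraction or at sites with thin genome coverage. The figure applies to the jointly covered positions and to these projects' depths and pipelines, and the resampling interval will not include the residual false-call bias.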